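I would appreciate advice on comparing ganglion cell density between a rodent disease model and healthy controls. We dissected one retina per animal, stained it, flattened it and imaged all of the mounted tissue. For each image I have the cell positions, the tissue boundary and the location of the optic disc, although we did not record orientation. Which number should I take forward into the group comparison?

Ganglion cells are sparsest at the retinal edge, which is exactly where dissection removes unpredictable amounts, possibly more in disease. Greater loss pushes whole-mount density up and total count down, even with flawless counting, so you need matching anatomy. Without orientation marks, approximate it using the largest disc-centered radius preserved in every mount of both groups. Within that circle, divide each animal's cell count by its tissue area, excluding relief-cut gaps. Compare those densities and show the whole-mount figures beside them. Your conclusion will apply only inside the circle.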